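To find out whether DNA activates the protease SPRTN, researchers watch its substrate, histone H1, on a gel. Short blunt DNA causes mainly a tiny cut near one end, and the remainder can travel with uncut H1. Cleavage is missed unless the released tip is tracked.

The general difficulty is that a signal can hold its place while the thing producing it changes.

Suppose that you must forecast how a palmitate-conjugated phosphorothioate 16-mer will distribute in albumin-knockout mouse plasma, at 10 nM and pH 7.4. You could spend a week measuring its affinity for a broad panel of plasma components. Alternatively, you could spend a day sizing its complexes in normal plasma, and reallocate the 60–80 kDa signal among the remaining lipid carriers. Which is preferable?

The quicker route trusts one position to mean one species, so any companion there goes uncounted.

| On the gel | In plasma |
|---|---|
| Substrate band | 60–80 kDa peak |
| Intact H1 | Conjugate on albumin |
| Clipped H1 | Conjugate on a similarly sized protein |

It would send all the signal to lipoproteins and could exaggerate carrier size severalfold. Moving the dye won't help here, because the oligonucleotide is the same in every complex.

Choose the panel. Removing albumin need not shift the peak, though this rests on one conjugate. Include proteins that bind the oligonucleotide itself, especially histidine-rich glycoprotein, the suspected substitute. Divide each concentration by its Kd. Illustrative weights are 1,800 for albumin, a few hundred for histidine-rich glycoprotein, 30 for HDL and 25 for LDL, so deleting albumin leaves an albumin-sized leader. Adjust for the knockout's raised protein levels, check the forecast in whole plasma, and establish identity by depletion and add-back.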